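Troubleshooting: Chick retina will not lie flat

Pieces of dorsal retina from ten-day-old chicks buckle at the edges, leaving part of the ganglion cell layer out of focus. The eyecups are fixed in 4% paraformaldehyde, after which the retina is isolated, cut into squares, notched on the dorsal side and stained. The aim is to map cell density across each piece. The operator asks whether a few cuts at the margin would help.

Yes, make ordinary relief cuts. The tissue buckles because a curved sheet is being pressed onto a flat slide.

Cut shape is a concern when living bird retina is prepared for recording. There, corners, slits and folds can set off spreading depression and suppress light responses, so pieces are rounded. These eyecups were fixed before the retina was cut into pieces. Fixed cells cannot sustain a wave of depolarisation, so the square outline and the notch can stay.

1. Put the piece in a drop of buffer on the slide, with the ganglion cell layer facing up.
2. Make a short radial slit at each buckle, keeping these distinguishable from the orientation notch.
3. Ease the flaps outward with a soft brush, lengthening a slit only if its flap still lifts.
4. Draw off the buffer, add mounting medium, and lower a coverslip onto spacers.
5. Check focus across the piece, and place counting fields away from cut edges, where cells may have been lost or displaced.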